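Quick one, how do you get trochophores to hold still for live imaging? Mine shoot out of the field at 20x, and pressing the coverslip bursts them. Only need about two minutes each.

Trap them under a supported coverslip. Put a tiny foot of modelling clay on each corner, lower it onto a small drop of concentrated larvae, and nudge the corners down under the stereoscope until they are just held. The clay takes the load, and wicking off a little water with tissue gives you fine control. Mount only a few at a time so that they don't warm up or dry out.

If they still spin, mix them into 1 to 2% methylcellulose in their usual seawater, made a day ahead so that the bubbles clear. A few teased lens paper fibres also make useful pens. Magnesium chloride relaxes muscle, so it does little against ciliary swimming. If you're measuring ciliary beating, use the clay alone, because viscosity changes the beat.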